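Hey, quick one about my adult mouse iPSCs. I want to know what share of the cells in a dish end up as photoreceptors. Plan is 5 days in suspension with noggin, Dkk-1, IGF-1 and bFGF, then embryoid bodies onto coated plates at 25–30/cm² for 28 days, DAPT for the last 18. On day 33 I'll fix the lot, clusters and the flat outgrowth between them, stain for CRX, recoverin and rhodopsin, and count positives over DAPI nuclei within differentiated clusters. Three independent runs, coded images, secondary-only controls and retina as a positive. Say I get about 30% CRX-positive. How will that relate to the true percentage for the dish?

Think about what a cell experiences after its embryoid body lands. If it stays in the cluster, it spends four weeks among tightly packed neuroepithelial neighbours, with the contacts and local signals that support retinal identity. When DAPT arrives, a retinal progenitor there is pushed out of the cell cycle and towards a photoreceptor fate. A cell that crawls out instead spreads on the coating, loses those contacts and is much more likely to become glial, epithelial or non-neural. It may keep dividing, and DAPT won't make it a photoreceptor if it was never retinal.

You fix both populations but count only within differentiated clusters, so your denominator is selected for the outcome. That would be harmless if the outgrowth held few cells or was equally CRX-positive, but neither is likely after 28 days. As a rough illustration, if the counted clusters hold half the nuclei and the rest are negative, 30% becomes 15%. If they hold a fifth, it becomes 6%. Coded images and staining controls won't correct this.

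Your 30% will therefore overestimate the dish-wide percentage, quite possibly by twofold or more. Report it as the CRX-positive share within differentiated clusters. For the whole dish, sample systematically placed fields across clusters and outgrowth, using z-stacks through thick regions, and divide total positives by total nuclei. Alternatively, dissociate an entire sister well and count that. Since CRX also marks immature precursors, give the recoverin and rhodopsin percentages over the same denominator.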